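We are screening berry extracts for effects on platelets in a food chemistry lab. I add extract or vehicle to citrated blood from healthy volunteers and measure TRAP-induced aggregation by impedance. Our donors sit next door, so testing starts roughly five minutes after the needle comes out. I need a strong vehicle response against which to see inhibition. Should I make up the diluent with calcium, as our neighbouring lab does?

In citrated blood, the better diluent depends on the sample's age. Calcium strengthens the TRAP response after half an hour's rest, but at five minutes that response is depressed by around 30%. Plain saline delivers its whole response that early, apparently overtaking calcium. Dilute your fresh blood 1:1 with warm 154 mM NaCl, and reserve saline with 3 mM CaCl₂ for runs at 30–120 minutes. Evidence is sparse and does not cover extracts, so try both solutions side by side on several donors' vehicle controls at five and 30 minutes before screening.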